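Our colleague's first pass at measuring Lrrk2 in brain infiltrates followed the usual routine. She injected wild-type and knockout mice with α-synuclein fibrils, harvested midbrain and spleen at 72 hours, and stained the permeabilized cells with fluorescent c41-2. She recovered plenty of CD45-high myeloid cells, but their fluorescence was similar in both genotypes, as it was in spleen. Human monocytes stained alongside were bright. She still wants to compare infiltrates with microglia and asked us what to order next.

The usual first move would be to buy more clones. That could consume another cohort without helping, because c41-2 recognizes mouse Lrrk2 and the likely limitation is abundance. Human macrophages in culture contain about five times as much as mouse macrophages, so her bright human control says little about sensitivity in mice.

We recommend ordering Lrrk2 BAC transgenics, JAX 012466, together with knockouts and a few nontransgenic littermates. Extra copies of the unmutated mouse gene, driven by its own promoter, give macrophages approximately human levels.

This advice rests on little published work, so she should try spleen before further surgery. She should select the antibody concentration that best distinguishes transgenic from knockout live myeloid cells. Littermates that still overlap knockouts would indicate undetectable native protein, whereas overlapping transgenics would send her back to the staining procedure.

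She can then repeat the injections, processing knockouts in parallel and subtracting their medians separately for microglia, Ly6C-positive infiltrates and Ly6C-negative infiltrates, with neutrophils excluded. Her report must identify these as overexpressing cells, which may behave differently.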